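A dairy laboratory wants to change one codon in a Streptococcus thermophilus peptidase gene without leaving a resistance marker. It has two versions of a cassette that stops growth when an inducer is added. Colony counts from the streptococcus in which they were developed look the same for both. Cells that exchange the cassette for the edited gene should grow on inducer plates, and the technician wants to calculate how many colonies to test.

Most people would put the original host's counts into the calculation, discounted a little. Deriving the answer shows why that is unsafe.

Among N cells, a small fraction f replaces the cassette, giving fN correct colonies. The rest survive induction with probability 1/R, giving about N/R false ones. The correct fraction is therefore p = f/(f + 1/R). All n picks miss with probability (1 − p)^n, so 95% confidence requires n = ln(0.05)/ln(1 − p).

With f = 0.001, n is five at R = 1,000 and about 3,000 at R = 1. Everything rests on R, which can span that whole range in a new host. One repressor residue is enough: xylose-inducible fst-sm selects in S. gordonii with XylR(A7T) and hardly at all with XylR(A7S), although both work in S. mutans.

Oral streptococci cannot predict a dairy strain, so sequence both versions and insert each at the peptidase locus. For several clones, measure R as uninduced CFU/mL divided by induced CFU/mL. Keep a version that reaches 1,000 and grows normally uninduced. If both give about one, try other variants and a second locus.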